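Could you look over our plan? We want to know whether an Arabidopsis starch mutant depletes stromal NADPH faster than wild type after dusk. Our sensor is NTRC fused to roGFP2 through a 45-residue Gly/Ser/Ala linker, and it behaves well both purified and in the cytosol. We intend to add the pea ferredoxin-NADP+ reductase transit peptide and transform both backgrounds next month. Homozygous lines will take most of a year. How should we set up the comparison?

Change the linker before you transform. At 45 residues it can keep this sensor from accumulating in chloroplasts despite good cytosolic performance, and you could wait a year for lines with no stromal signal.

Make your main construct the pea transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. That length supports targeting and retains the NADPH response. Other peptides or linker compositions are untested extras.

The evidence is qualitative and the cause unknown, so first express both lengths transiently with the same peptide and image them against a chloroplast marker. Check that the version which localizes responds to NADPH as a purified dimer and to altered NADPH supply in cells. Give its inactive control the same linker, with all four NTRC active-site cysteines changed to serines.

Then make your lines. In each background, calibrate the 405/488 nm ratio by full reduction and oxidation within chloroplasts. Compare the changes after dusk alongside the inactive control and time-matched plants kept in the light.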